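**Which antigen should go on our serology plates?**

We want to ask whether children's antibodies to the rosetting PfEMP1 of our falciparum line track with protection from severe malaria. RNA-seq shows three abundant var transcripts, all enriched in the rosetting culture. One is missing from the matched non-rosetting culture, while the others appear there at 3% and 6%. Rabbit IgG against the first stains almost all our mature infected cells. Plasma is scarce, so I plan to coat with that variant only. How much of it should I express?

**Best answer:** Establish which variant makes the rosettes before using any plasma. Your favorite could be a passenger displayed beside the adhesin and enriched with it. It would still be exclusive and stain beautifully, but your survey would measure antibodies to the wrong protein. Above all, test the three variants for function in parallel.

1. Retain all three. A few percent in the non-rosetting culture is compatible with being the adhesin.
2. Rank their head structures without dropping any. DBLα1.5, 1.6 or 1.8 followed by CIDRβ, γ or δ favors rosetting. DBLα2-CIDRα1.1 suggests EPCR binding, although some other CIDRα1 variants rosette.
3. Express each NTS-DBLα, plus each adjacent CIDR separately as a comparator and second immunogen. Downstream domains can wait.
4. Incubate uninfected erythrocytes with each protein, starting at 100 µg/ml for an hour on ice. Read binding by flow cytometry against known rosetting and non-rosetting NTS-DBLα controls.
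5. Raise IgG against each NTS-DBLα. Compare rosette disruption at 0.1–100 µg/ml for an hour at 37°C, including IgG against an irrelevant variant.
6. Stain both cultures with every antibody. If two stain fractions p and q, at least p + q − 1 of cells react with both. Separate co-display from cross-reactivity with CIDR antibodies, cross-adsorption and two-color staining.

Coat your plates with the domain for which staining, binding and disruption agree. Failed disruption alone is inconclusive, since antibodies to real binding domains sometimes fail to block, but failing both functional assays suggests a passenger. If nothing binds, check folding and try other domains. Rosettes that survive 5 µg/ml trypsin for five minutes suggest another adhesin family.

Most cells express one variant. Evidence for co-display comes from very few lines and may reflect culture adaptation, which is why step 6 matters. Even so, extra constructs cost far less than another immunization campaign and your plasma.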